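PIR3.5 contains the same atoms as the enzyme inhibitor IPA-3, arranged so that it leaves the enzyme alone. It sounds like a perfect negative control. Yet in some leukaemia cell lines it kills more cells than the inhibitor does, and nobody knows why. Counting those deaths as background overstates the inhibitor's side effects.

However closely a dummy resembles the real thing, it may have effects that the real thing lacks.

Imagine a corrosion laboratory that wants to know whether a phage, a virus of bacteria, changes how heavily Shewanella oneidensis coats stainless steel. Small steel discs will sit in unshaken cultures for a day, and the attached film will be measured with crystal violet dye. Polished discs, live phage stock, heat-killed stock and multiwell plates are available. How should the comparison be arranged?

Here the attractive dummy is the heat-killed stock, which comes from the same tube but cannot infect. In ordinary plate assays, such stock can itself increase this bacterium's film. That effect is also unexplained, and laboratories report mixed results, so on steel it is a possibility to test. If it occurs, a phage that encourages fouling could look harmless, and one that does nothing could look protective.

The laboratory should prepare three sets of discs, giving their cultures equal volumes of live stock, identically diluted heated stock or plain growth medium. After subtracting the dye held by cell-free discs, it should divide both stock readings by the plain-medium reading. The live ratio measures what the phage preparation does. The heated ratio, reported as a separate treatment, will reveal whether killed stock also thickens the film on steel.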